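Can a measurement come too late even though the experiment is still running? When a tiny dose of manganese is injected into mouse cortex as an MRI tracer, some distant targets brighten within hours and dim by the next day, probably because clearance overtakes a dwindling supply. A next-day scan understates those connections.

Bacteria making the brown pigment pyomelanin set a similar trap. Its precursor can peak at the first hint of colour and nearly vanish while the culture darkens, probably through rapid oxidation. In both cases, waiting for a well-developed result sacrifices an earlier one.

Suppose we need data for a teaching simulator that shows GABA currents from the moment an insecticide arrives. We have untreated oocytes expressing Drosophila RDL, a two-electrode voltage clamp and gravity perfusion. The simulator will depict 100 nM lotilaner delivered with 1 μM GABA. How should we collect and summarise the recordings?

This response also unfolds after a trigger, and its settled state may retain no sign of its beginning. The first pulse corresponds to the early scan or the barely coloured culture. A curve drawn from baseline to the later, inhibited pulses would show a smooth decline.

The comparisons only tell us where to look. What happens there is peculiar to this drug: lotilaner raises the first peak to about 130% of control, and only subsequent peaks fall to about 70%. The mechanism is unsettled, but the smooth decline would plainly start in the wrong direction.

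Give each unexposed cell five 30-second GABA pulses at one-minute intervals, then five with lotilaner. Express every peak and end-of-pulse current as a percentage of its counterpart in the last control pulse. Record fipronil in other cells as a reference that inhibits immediately, and enter each pulse into the simulator separately.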